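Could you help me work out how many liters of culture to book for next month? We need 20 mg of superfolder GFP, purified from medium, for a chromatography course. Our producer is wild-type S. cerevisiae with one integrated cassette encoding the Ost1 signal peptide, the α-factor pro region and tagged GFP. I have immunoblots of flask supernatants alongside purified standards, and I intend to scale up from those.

Rebuild the cassette with Ost1 joined directly to GFP before sizing anything. The pro region mainly rescues posttranslational entry into the endoplasmic reticulum, which cotranslational Ost1 bypasses. Your hybrid exits that compartment faster and performs well in Pichia, but in your host it loses more through Vps10 to the vacuole, inflating the volume required.

Reports vary, so blot both versions. Then divide 20 mg by the better titer, allowing for purification losses. For different proteins, including fluorescent ones, assess yield and cleavage with Ost1, the hybrid and the complete α-factor leader.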